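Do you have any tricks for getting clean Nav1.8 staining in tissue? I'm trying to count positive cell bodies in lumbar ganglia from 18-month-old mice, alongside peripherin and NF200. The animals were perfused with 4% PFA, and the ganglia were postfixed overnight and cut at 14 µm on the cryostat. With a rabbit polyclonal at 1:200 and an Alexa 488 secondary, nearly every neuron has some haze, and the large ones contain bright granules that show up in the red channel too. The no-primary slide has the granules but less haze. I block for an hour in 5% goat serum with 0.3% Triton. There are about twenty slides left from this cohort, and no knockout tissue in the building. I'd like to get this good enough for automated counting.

The granules are lipofuscin, and the extra haze is probably excess primary. Quench with TrueBlack (1:20 in 70% ethanol, 30 seconds) after staining, rinse in detergent-free PBS and mount aqueous. Sudan Black B at 0.1% also works, but adds far-red background.

Move Nav1.8 to Alexa 647, and spend three slides comparing 1:500, 1:1000 and 1:2000 overnight at 4°C, with 10% serum and longer washes. If specific signal is weak, try citrate retrieval, pH 6, at 80°C for 20 minutes.

Without a knockout, look for strong staining in many small peripherin-positive cells and little in ventral horn motor neurons. Some NF200-positive cells are truly positive. Segment on combined peripherin and NF200, count only nucleated profiles, and check your threshold against blinded manual counts. If the populations still overlap, switch to Scn10a RNAscope.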